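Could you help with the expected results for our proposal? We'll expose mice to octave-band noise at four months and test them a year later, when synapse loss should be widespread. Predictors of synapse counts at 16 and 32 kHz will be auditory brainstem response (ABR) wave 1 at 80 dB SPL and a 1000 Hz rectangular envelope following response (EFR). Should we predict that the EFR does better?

You are letting one high-intensity setting speak for a whole technique. Intense probes help override nuisance variation, but they can become less informative about the target too.

Your 80 dB tone limits outer hair cell influence, yet tracks synapses less well, possibly because it excites distant parts of the cochlea. So the EFR will probably lead, and you would credit the method for an advantage that your choice of level supplied.

With broad loss like this, wave 1 at 60 dB SPL predicts better despite varied thresholds. Expect error to drop by about half a synapse per inner hair cell, to around two, which is close to the best EFR. That rests on one strain, so keep 80 and add 60 and 70, analyzing each separately. Confirm that 60 is measurable in your worst ears, and propose a near tie at that level.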